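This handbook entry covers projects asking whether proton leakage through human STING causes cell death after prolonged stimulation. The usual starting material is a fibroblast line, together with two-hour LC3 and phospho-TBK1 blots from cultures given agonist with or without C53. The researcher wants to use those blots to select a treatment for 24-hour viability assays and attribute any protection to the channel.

1. Set aside co-treatment blots as validation. Early C53 can detain STING in TBK1-activating puncta before the Golgi, so lost lipidation or improved survival could reflect failed trafficking.
2. Locate the Golgi peak by imaging, because timing varies. Expect 30–60 minutes in fibroblasts given cGAMP.
3. Introduce C53 then, before lipidation develops, and leave it on. This should inhibit the channel while sparing transport.
4. Verify Golgi arrival and departure by confocal before interpreting survival, since phosphorylation establishes neither.
5. Examine co-treated coverslips as well, because other groups' findings on trapping conflict.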